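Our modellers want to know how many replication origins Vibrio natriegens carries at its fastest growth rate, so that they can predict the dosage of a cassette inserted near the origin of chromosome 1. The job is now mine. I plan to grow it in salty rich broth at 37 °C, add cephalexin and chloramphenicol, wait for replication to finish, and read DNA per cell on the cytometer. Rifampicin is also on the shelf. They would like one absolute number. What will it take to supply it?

I first need to know whether that number depends on which bottle I pick. E. coli AS19 and MG1655 end up with more chromosomes in chloramphenicol than in rifampicin, by a quarter or so in some cases, and crisp peaks give no hint of it. Findings are mixed across laboratories even for E. coli, so Vibrio might show a gap or might not.

I will divide three exponential cultures between rifampicin and chloramphenicol, starting from the E. coli doses of 300 and 200 µg/ml respectively, each with 36 µg/ml cephalexin, for four hours or more. I must check that division really stops, that peaks resolve, and that origin-to-terminus ratios approach one for both of this species' chromosomes. Then I can compare mean DNA per cell, allowing for both chromosomes when converting to origins.

If the treatments agree, either will serve. If they disagree, I will keep to one that finishes replication, trying rifampicin first, although that would not make its count the true one. As the model needs an absolute value, I will cross-check with fluorescent origin foci in untreated cells and then send the number with the drug named.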